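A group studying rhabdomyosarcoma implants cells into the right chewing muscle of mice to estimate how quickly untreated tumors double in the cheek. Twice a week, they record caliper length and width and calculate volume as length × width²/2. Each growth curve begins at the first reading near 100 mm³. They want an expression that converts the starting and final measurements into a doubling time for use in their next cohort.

A caliper reading over a buried tumor includes normal tissue. As a rough model, write C = a + bV + e, where V is tumor volume, a is the tissue offset, b is sensitivity to growth and e is random error.

Averaging shrinks e, but neither averaging nor blinding changes a or b. In mouse cheeks, a can approach 100 mm³. The measured ratio, (a + bV₁)/(a + bV₀), therefore falls far below V₁/V₀ when V₀ is small, lengthening the apparent doubling time.

Removing the offset requires each animal's normal tissue volume, N. The implanted side contains N + V and the opposite side approximately N, so their difference estimates V.

Accordingly, acquire CT, align the skull, register the head to its mirror image and subtract the healthy side. Filter and sum the excess, correcting for warped voxel sizes. For exponential growth over time t, doubling time is t × ln 2 / ln(V₁/V₀), using imaged volumes only.

Applicability to this sarcoma needs checking with tumor-free controls and repositioned rescans. V₀ must clearly exceed both the floor and rescan error. Without imaging, report time from implantation to a large threshold.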